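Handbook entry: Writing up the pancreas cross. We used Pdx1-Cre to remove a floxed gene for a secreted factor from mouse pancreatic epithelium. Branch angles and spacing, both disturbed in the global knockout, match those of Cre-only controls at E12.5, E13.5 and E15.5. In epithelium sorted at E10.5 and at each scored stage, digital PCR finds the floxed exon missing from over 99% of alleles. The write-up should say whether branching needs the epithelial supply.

1. Look at the evidence for loss. A normal organ misleads when an early driver leaves working copies, because those cells can supply their neighbors and conceal a defect that a later driver would expose. Here the exon itself was measured in the right cells, before and during branching, so that concern does not apply.

2. Confirm the arithmetic. With a deleted allele fraction p, at least max(0, 2p − 1) of cells are null. At p = 0.99, that is 98%. Labs report mixed experience with drivers, so repeat this check for any new pairing.

3. Proceed with the existing animals. A second driver would add little, since loss is already timely and nearly complete.

4. Write: "Epithelial expression is dispensable for branch angle and spacing from E12.5 to E15.5." Include the deletion measurements and embryo counts, because the claim rests on them and covers only those traits and stages.

5. Mention possible compensation. A paralog or the mesenchyme could cover for the loss, which combined deletions can test.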